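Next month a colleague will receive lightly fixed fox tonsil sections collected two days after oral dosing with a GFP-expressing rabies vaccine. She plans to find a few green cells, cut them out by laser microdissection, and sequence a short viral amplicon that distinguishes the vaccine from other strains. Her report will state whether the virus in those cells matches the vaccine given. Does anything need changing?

A hasty report could go wrong by presenting the green cells as the full extent of infection. Fixed fox tonsil can contain cells that stain for viral nucleoprotein but show no GFP, and pictures suggest, without supplying numbers, that this becomes more pronounced on days 2 and 3. That matters when someone counts infected cells or maps their spread.

Her report, however, concerns only the identity of the virus in the cells she collects. She needs a few cells that contain viral RNA, and green fluorescence is a sensible way to find them. Infected cells left on the slide cannot alter the sequence in her tube. Adding a nucleoprotein stain and classifying the nongreen cells would cost time and expose the RNA to more handling without helping to answer the question.

The ordinary precautions are enough. She should work free of RNases, carry a blank through extraction and amplification, and compare the reads with the vaccine reference. She should go ahead and pick the cells by GFP as planned.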